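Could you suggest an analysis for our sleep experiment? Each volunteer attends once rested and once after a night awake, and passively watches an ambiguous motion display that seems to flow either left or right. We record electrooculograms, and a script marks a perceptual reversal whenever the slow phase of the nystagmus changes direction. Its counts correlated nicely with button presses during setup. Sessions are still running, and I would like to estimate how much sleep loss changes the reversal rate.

Add calibration blocks to both visits before relying on the paired difference. A script can correlate near 0.9 with reports while reading too high at low rates and too low at high ones, so your raw effect will probably be too small.

A plausible model is M = hT + f, with measured rate M, true rate T, detected fraction h, and f false events per minute. Pairing cancels a constant f but leaves the effect multiplied by h. Here is what I would do.

1. Record reported blocks and replay blocks with physical reversals, spanning slow and fast rates in both states. Count only changes between different exclusive percepts, timed midway through any mixed period.
2. Plot script rate against reference rate with the identity line. The slope estimates h and the intercept f. Check the slope against replay, because sleepy button pressing can flatten it too.
3. Match individual events within about 1.5 seconds, centering the window on the usual lag and allowing for chance matches. Hits and unmatched detections should roughly agree with your fit.
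4. See whether misses cluster among closely spaced reversals before shortening any filter. Compression can occur without selective loss of brief percepts.
5. Compare h, f, blinks and signal loss between visits. Drowsiness could change them all, and extra false events in the faster condition could exaggerate the effect. If errors differ, correct each condition separately with T = (M − f)/h.
6. If errors are shared, divide the mean paired difference by h, and calculate the ratio as (M2 − f)/(M1 − f).
7. Bootstrap volunteers through calibration and comparison, keeping their visits together. Confirm that corrected rates follow the identity line in held-out blocks.

Publish raw and corrected effects. The evidence for compression rests on one detector, so your own plot must establish it for these electrodes. Mention also that the coefficients may shift during passive viewing.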